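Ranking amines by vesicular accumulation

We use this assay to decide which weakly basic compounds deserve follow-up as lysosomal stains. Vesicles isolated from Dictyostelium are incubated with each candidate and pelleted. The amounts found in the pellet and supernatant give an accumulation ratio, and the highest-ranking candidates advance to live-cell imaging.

Most people first reach for a KCl homogenization buffer, yet exceeding roughly 25 mM monovalent ions can clump these vesicles and drain the acidity that drives accumulation.

1. Isolate in 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol, so that sucrose provides the osmotic support.
2. Set this buffer to pH 7.3 with Tris to avoid extra sodium or potassium.
3. Keep it throughout, because ATP may not repair losses.
4. Before ranking, compare pH and clumping at low and high salt with equal osmolarity, since reports conflict.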